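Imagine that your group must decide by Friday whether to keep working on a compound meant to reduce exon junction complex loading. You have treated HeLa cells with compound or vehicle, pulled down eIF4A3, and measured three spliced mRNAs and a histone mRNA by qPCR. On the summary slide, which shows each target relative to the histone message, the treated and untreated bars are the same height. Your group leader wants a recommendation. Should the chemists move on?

Ordinarily we would call the histone message background, but eIF4A3 can bind intronless RNAs too. Halve binding to both target and reference, and an active compound looks inert. Before deciding, run a matched IgG pulldown for each condition. For every amplicon, divide percent input in the eIF4A3 pulldown by percent input with IgG, then compare recoveries and enrichments between treatments. Labs disagree about intronless binding, so test your histone message. It counts as a negative only if it sits near IgG and stays put when eIF4A3 is depleted.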